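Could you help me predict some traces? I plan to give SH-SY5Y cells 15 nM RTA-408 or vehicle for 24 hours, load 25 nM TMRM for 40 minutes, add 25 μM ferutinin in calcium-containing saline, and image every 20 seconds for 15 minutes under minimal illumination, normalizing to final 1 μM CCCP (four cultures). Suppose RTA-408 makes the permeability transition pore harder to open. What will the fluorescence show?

I'll start with the dye in the bath. TMRM crosses the plasma membrane and concentrates in polarized mitochondria. At 25 nM I expect it to be essentially non-quenching, so depolarization should dim the mitochondria without a large dequenching spike. Some dye can be pumped out, and RTA-408 could alter efflux or resting potential, but scaling each trace between its baseline and its CCCP floor largely removes the resulting brightness differences. Dye would also drain into dye-free saline, so I'd keep 25 nM in every solution.

Next, ferutinin carries calcium into the cells and their mitochondria. That charge movement can itself cause some depolarization, so I wonder whether dye could leave without the pore opening. To erase the comparison, this would have to collapse the potential before the pore responded. Respiring mitochondria can compensate for considerable calcium entry, and ferutinin's characteristic effect is calcium overload followed by cyclosporin-sensitive opening. I therefore expect an early sag at most, followed by a larger pore-dependent fall, although the dose margin depends on the cells.

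Once pores open, TMRM passes into the cytosol and then the bath. Mitochondrial regions dim quickly, while whole-cell signal lags somewhat. Twenty-second sampling should resolve delays of minutes, and minimal illumination makes bleaching or light-triggered opening unlikely to dominate. CCCP finally releases the remaining potential-dependent dye, leaving background and bound dye. I'd subtract that floor and set baseline to 100%, since dividing by a near-zero value would amplify noise.

I expect vehicle cells to hold briefly and then fall steeply toward the CCCP floor, at staggered times. RTA-408 cells should stay bright longer, with fewer collapsing within 15 minutes, giving a later, shallower average decline and a larger final CCCP drop if some remain polarized. I'd compare time to half-loss per cell, with cyclosporin A as a reference for pore-dependent delay.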